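A guide RNA transcribed from the U6 promoter stays mostly in the nucleus. If its partner protein, Cas13, is meant to attack a message in the cytoplasm, little may happen. The very same targeting sequence can perform much better when produced in a capped form that the cell exports.

Delivery can also hinge on culture conditions. Isolated leaf cells kept dark can import a protein into chloroplasts yet leave it short of its home in their internal membranes. Illumination completes the trip, probably by building a proton gradient. Both systems make the right molecule and fail to put it in the right place.

**Worked case**

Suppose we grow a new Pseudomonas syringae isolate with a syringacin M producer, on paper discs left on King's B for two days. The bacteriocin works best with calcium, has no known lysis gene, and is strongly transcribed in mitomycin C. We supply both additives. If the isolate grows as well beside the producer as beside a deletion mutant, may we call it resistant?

That inference treats production as proof of exposure, although a boundary lies between them. The bacteriocin corresponds to the guide, the producer's envelope to the nuclear envelope, and the isolate to the untouched message. A susceptible isolate that never encounters the protein would be scored as resistant.

Induced syringacin M can indeed fail to suppress even a sensitive strain, probably because it stays within the producers. As with leaf cells, the remedy is a change of conditions, though no analogy could specify which. Here drying releases the protein, and regrowth reveals the effect.

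Grow the mixtures without mitomycin C for 16 hours at 28°C, dry the discs for 4 hours at about 33% humidity, and move them unrinsed to fresh overlays containing 1 mM CaCl₂. Count 48 hours after spotting. Because the method rests on one strain pair, include a known sensitive strain, and infer resistance only if that control is suppressed relative to its mutant mixture while the isolate is not.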